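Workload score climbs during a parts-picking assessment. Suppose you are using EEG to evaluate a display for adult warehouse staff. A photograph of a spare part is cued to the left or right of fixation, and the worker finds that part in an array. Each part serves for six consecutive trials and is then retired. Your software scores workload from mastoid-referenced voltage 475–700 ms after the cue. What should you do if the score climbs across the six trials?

The usual response is to accept this window as the late positive component and conclude that the display is becoming taxing. However, when adults repeatedly search for one photographed object, the voltage is generally negative and becomes less negative while responses speed up, errors drop and working memory storage falls. Your software cannot tell a shrinking negativity from a growing positivity.

1. Check the waveform's sign at Fz, Cz and Pz, and compare its scalp map with the usual late positivity.
2. Using a 200 ms pre-cue baseline, take separate means for the N2 (200–250 ms, Cz), the N400 (350–450 ms), which has its own repetition effect, and the late window (475–700 ms, Cz).
3. Compare presentations 1, 2, 3–4 and 5–6.
4. Most importantly, judge load from response time, accuracy and contralateral delay activity (CDA). This storage index is voltage opposite the cued side minus voltage on the same side, at PO7/8 and P7/8 over 300–1000 ms.

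Expect better performance with shrinking CDA. On that result, relabel the score "late voltage" and clear the workload warning.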